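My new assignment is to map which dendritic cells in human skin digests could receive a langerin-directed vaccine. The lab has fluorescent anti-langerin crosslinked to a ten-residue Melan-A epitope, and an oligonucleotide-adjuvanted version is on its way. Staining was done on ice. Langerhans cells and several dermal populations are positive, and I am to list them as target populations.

Some positives may have no langerin at all. A minimal epitope can anchor its antibody to dendritic cells even in the cold, and blocking the receptor won't remove that signal. I only know this for one epitope in mice, so I'll check before listing anything. I'll stain with our conjugate and a peptide-matched isotype after 15 minutes with buffer, 15 µM free peptide, 100 µg/ml unlabelled anti-langerin or both competitors. Staining lost to free peptide argues for a longer peptide or genetic antigen fusion. The oligonucleotide can bind independently, so it will need its own competition.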